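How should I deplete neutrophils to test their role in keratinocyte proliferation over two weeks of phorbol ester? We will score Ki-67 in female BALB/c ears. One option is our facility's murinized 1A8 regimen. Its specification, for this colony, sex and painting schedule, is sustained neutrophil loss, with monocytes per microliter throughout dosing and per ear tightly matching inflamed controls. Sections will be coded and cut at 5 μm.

You will be attributing an outcome to one missing cell type, which becomes unsafe whenever another expands and could do its work. Murinized 1A8 can create that ambiguity: for reasons unknown, monocytes can accumulate in blood and inflamed skin, potentially hiding or imitating a neutrophil effect. Such a rise calls for repetition with a regimen verified to spare them.

The problem requires monocyte numbers actually to change, however. Under your exact conditions they are stable, as absolute counts, in both compartments. You therefore have no need for a second regimen.

Use the facility's antibody and schedule, with an inflamed, isotype-matched control group. Run the routine depletion counts, gating without the masked Ly6G, and compare Ki-67 scores as usual.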